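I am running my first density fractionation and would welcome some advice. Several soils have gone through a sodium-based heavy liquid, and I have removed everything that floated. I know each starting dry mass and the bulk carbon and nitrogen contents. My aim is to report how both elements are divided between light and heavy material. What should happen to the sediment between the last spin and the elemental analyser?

Soil leaving a sodium-based liquid sheds organic matter once its salt is diluted. The customary three rinses can therefore remove around a tenth of the soil's carbon, making the heavy pool look too small.

Skip them. First test your reagent for C and N, since it must add neither. Draw off the liquid, dry the sediment near 50 °C to constant weight, weigh it and homogenise it, salt included. For each element, multiply the measured concentration by that weight and divide by starting soil weight. The salt lowers concentration and raises weight by the same factor.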